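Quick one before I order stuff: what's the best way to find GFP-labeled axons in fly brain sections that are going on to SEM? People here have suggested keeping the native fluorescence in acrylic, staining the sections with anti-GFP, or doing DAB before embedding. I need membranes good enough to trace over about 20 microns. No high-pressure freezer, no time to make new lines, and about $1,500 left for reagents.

I'd do DAB before embedding, using anti-GFP and a peroxidase label. It works with your existing lines, shows up directly in the SEM, and allows the osmium staining you need for tracing. Native fluorescence and on-section anti-GFP both require little or no osmium, which makes fine fly neurites hard to follow for 20 microns.

Here is where I'd start:

- Fix in 4% PFA with 0.1 to 0.2% glutaraldehyde for about two hours, then quench with glycine.
- Cut 50 micron vibratome slices in agarose, since antibody penetration is the main limitation. Avoid Triton, which damages membranes, and use 0.02 to 0.05% saponin if needed.
- Incubate in rabbit anti-GFP at about 1:500 for two to three days at 4°C, then overnight in an HRP-conjugated Fab or F(ab')2 secondary at 1:100 to 1:200.
- Refix in 2% glutaraldehyde for 30 minutes, wash well, and develop in 0.05% DAB with 0.003 to 0.01% hydrogen peroxide. Stop as soon as the axons appear, because excess product obscures membranes.
- Follow with 1% reduced osmium, uranyl acetate and flat embedding in epoxy. Cut at 40 to 50 nm, which means 400 to 500 sections if your 20 microns runs through the block.

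The antibodies and DAB should come to under $1,000, assuming your facility stocks the EM chemicals. Run a GFP-negative brain alongside, and photograph the slices before osmium turns them black so you know where to trim.

If DAB hides internal detail you need, use a Nanogold secondary with gold enhancement. If penetration or membranes disappoint, confocal the GFP and a nuclear stain in fixed tissue, process for conventional EM, and match landmarks, which works best for large axons.

Before ordering, check whether you have time for one cross. If your GFP is GAL4-driven, an existing UAS membrane-targeted HRP stock gives you DAB labeling in about two weeks, with stronger fixation and no antibodies or detergent.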